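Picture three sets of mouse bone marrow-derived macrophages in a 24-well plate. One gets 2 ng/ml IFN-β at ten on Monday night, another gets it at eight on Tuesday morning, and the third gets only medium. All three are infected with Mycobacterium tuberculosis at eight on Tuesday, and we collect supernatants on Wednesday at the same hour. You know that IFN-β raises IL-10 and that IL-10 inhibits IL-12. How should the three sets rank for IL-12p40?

You probably put both treated sets below the control. Expect instead that Monday's set will be highest and Tuesday's lowest.

IFN-β arriving with the bacteria removes roughly two thirds of the p40, largely through IL-10, and lowers TNF-α. Give it an 8–12 h head start, and p40 rises, with a smaller rise in TNF-α. IL-10 goes up either way, so it cannot tell you the direction. Early exposure may prime the cells, although that explanation is unproven.

The evidence for this reversal is limited, so here is how you check it. Add IFN-β 12, 8, 4, 2 and 0 h ahead, keep washes identical, and infect and harvest everything together. Divide each treated concentration by its matched untreated, infected control. Across independent experiments, confirm a ratio below one at zero hours, then find where it crosses one.

Finally, would deleting the type I interferon receptor raise p40? Without added IFN-γ, it lowers both p40 and TNF-α. Make three separate predictions for pretreatment, simultaneous addition and receptor loss.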